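Sorting for the surface protein NK1.1 is meant to collect those γδ T cells that tend to make interferon-γ. It works in C57BL/6J mice. In the FVB/n strain, for reasons unknown, the protein is more abundant on cells that favour IL-17, so the same sort from lung probably yields mostly the wrong subset.

Staining for NG2 and a division marker is meant to count the multiplying precursors of the brain's myelin-forming cells. Yet dividing microglia, the resident immune cells, can stain too, and irradiation makes them commoner. In both cases, a change of circumstances alters which cells a trusted label picks out.

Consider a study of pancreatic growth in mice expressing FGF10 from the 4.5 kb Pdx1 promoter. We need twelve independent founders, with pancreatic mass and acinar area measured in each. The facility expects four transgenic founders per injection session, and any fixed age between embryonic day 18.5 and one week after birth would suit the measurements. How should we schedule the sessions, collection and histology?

The schedule depends on which organs the construct reaches, and our knowledge of that is borrowed from other circumstances. Cells that were negligible when a label was characterised can become important under treatment. Here the promoter corresponds to NK1.1 or NG2, FGF10 is the changed circumstance, and the additional cells are in the lung. A postnatal collection would lose founders to lung defects and describe only the survivors. Nor can these cells simply be excluded during analysis, because they alter the animal itself.

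The lung's weak, passing Pdx1 activity can become lasting with this cargo, probably because FGF10 maintains the progenitors concerned. Roughly half of founders develop severe lung malformation, with perinatal death. Book at least three sessions, and collect at embryonic day 18.5. Since a single lobe may be affected, allow for five separately labelled lobes per founder, or sixty in all, plus those of nontransgenic littermates. Cut each at several levels and test it for transgene RNA.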